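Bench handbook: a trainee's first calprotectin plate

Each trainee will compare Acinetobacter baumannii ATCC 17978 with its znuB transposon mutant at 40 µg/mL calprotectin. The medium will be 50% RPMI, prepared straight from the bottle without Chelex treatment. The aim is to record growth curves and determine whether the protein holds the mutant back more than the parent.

1. Confirm the medium. Chelex-treated RPMI low in manganese and zinc hides ΔznuB's sensitivity, with wildtype growing poorly too. That calls for 25 µM manganese alone and, as labs' findings vary, a check that it produces a zinc-reversible gap.
2. Add no metals here, because this transposon mutant shows its defect in untreated 50% RPMI without them.
3. Inoculate both strains equally, with and without calprotectin, so each has its own baseline.
4. Inspect the curves, divide treated by untreated growth, and compare the strains as usual.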